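Dear student,

An electrophysiologist given a channel mutated to hold its slow gate open would naturally assign every brief closure to its other, fast gate. Yet in the CLC-0 mutant Y512A, the slow gate keeps closing, making the fast gate seem less often open than it is. A mutation's reputation can exceed what it actually abolishes. Now consider your project.

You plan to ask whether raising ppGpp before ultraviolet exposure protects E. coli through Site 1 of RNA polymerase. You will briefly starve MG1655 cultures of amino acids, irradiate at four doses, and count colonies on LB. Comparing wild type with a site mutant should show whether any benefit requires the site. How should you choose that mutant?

Your binding site, like that gate, must really stop working, or you will assign its protection to another route. The established choice, β′ R362A R417A K615A ωΔ2–5, may be your Y512A. Designed at low resolution, it leaves the guanine pocket mostly whole and can greatly understate the site's role, probably because ppGpp still binds.

Choose β′ K615A I619A D622A Q623A, and leave ω untouched. Losing base recognition makes cells nearly as damage-sensitive as losing ppGpp. Include a ppGpp-null strain, and before interpreting any persisting protection, titrate purified elongation complexes against 0.1 µM radiolabeled ppGpp to confirm that the mutant has lost the binding seen with wild type.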